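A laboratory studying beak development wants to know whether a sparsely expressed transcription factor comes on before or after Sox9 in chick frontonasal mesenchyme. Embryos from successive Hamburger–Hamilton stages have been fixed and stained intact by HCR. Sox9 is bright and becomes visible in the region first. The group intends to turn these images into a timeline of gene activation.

A gene is first seen when its signal crosses a detection threshold, which depends on both tissue and preparation. Suppose expression starts at time t₀ and rises at rate r. With threshold T, detection comes at t₀ + T/r. For two genes, it follows that:

Observed lag = true lag + T₂/r₂ − T₁/r₁.

A slowly accumulating gene can therefore appear second even if it starts first. Fixed whole mounts can have a high threshold in facial mesenchyme, which magnifies this error. A positive limb has its own threshold, and extra probe need not lower the facial one, so neither validates a negative.

The remedy is to lower T by changing the preparation. Freeze unfixed heads in OCT, section the whole frontonasal region at 12–20 µm, fix on the slide for about 15 minutes in cold 4% paraformaldehyde, and perform HCR for both genes. Step backward through stages, using several embryos each, until signal matches no-probe controls. A tie leaves the order undetermined.

Support comes from limited, qualitative mouse work, so check the delay in chick by sectioning stages that were negative when stained intact.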